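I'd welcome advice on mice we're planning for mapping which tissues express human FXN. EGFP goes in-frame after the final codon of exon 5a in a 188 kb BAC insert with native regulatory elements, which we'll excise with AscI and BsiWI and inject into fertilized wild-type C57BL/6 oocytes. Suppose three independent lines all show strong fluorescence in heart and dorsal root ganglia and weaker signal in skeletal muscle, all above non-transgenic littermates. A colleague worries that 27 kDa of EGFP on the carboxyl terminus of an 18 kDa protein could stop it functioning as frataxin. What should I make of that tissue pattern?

The fluorescence tells you that the transgene was transcribed and translated through exon 5a, and that EGFP folded and persisted. None of that requires the frataxin portion to support iron-sulfur cluster assembly. Your colleague could be right about the tag, but these mice retain both normal Fxn alleles, so an inactive fusion would not make them deficient. To distort the map, it would have to interfere with the native protein enough to alter tissue physiology, or be degraded very differently between tissues. Neither is suggested here, and strong signal in heart and dorsal root ganglia fits known frataxin biology.

Could something else be glowing? Heart and muscle contain fluorescent flavins, and sensory neurons accumulate lipofuscin. However, if the fusion were absent, these tissues would look like those of the non-transgenic littermates. All three exceed that background, including the weaker skeletal muscle.

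An integration site could also impose its own pattern, but a 188 kb insert buffers against that, and three independent insertions are very unlikely to produce the same ranking by accident. Copy number should mainly change overall brightness between lines.

I would take the pattern as good evidence that the human FXN locus drives expression in all three tissues in the mouse, with more fusion protein accumulating in heart and dorsal root ganglia than in skeletal muscle. Describe it as steady-state reporter abundance, which reflects both production and turnover. Whether the fusion works as frataxin is a separate question, answerable by testing rescue of Fxn-null mice, and your expression map does not need to wait for it.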